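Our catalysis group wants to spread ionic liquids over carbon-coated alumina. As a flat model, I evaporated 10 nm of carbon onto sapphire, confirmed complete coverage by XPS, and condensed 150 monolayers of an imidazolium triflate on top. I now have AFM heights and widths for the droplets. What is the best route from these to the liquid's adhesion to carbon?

Recheck the coating first, because the liquid may have lifted it since your XPS, leaving droplets on sapphire. Search between droplets for retracted carbon by high-magnification SEM, and for roughly 10 nm steps by AFM. Thin carbon can open by around 100–200 monolayers on indium tin oxide, but your support's limit needs testing. Run 25–200 monolayers alongside bare sapphire, and calculate adhesion only from doses that leave the carbon intact, avoiding its edges. If your current sample has opened, report its angles as apparent values on an altered surface.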